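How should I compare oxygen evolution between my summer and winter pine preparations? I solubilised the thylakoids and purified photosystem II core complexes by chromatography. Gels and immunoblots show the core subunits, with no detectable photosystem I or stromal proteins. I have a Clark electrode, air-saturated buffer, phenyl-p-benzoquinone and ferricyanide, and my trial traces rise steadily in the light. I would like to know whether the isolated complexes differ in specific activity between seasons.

Run the standard assay in air-saturated buffer and compare the drift-corrected initial slopes.

There is a reason to pause over seasonal pine samples. Whole thylakoids consume oxygen in the light, apparently around photosystem I, and do so more strongly after cold acclimation. Artificial acceptors do not stop this, and dark subtraction misses it. With those membranes, you would bubble nitrogen to zero oxygen both before and just after adding the sample. Your purification has removed photosystem I and the stromal proteins, though, so the machinery implicated in that uptake is absent. You can proceed normally.

1. Calibrate with air-saturated water and a zero-oxygen standard at your assay temperature. Rinse the chamber thoroughly afterward.
2. Add a measured volume of the buffer in which your cores are stable, with the acceptors. Reasonable starting concentrations are 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide.
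3. Add a known amount of chlorophyll in darkness, seal without bubbles, and stir at a constant speed.
4. Record the dark drift, then give saturating light for about a minute.
5. Fit the early linear portion and subtract the drift. Multiply that slope (nmol/mL/min) by the volume (mL) and by 60, then divide by the chlorophyll (µg). The result is in µmol O₂/mg chlorophyll/hour.
6. Repeat with independent preparations from each season, alternating their order and keeping detergent concentration and time on ice alike.

As with any electrode assay, confirm that halving the sample roughly halves the slope and that more light does not raise the rate. When you write it up, describe the values as activities of the recovered cores. Purification can damage complexes or select among them, so the rates need not represent all the photosystem II in the needles.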